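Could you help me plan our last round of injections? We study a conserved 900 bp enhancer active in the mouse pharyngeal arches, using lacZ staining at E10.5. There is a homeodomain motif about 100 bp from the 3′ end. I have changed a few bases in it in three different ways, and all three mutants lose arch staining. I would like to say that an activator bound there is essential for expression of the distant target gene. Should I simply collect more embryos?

Spend the injections on removing that region. An enhancer can be silenced by several substitutions yet tolerate losing the same site altogether. A damaged protein complex may disable the rest, or deletion may take away both an activator and the repressor it counters. More embryos with your current constructs would reveal neither.

1. Run wild type beside two different substitutions that replace the entire motif without altering spacing.
2. Add two nested 3′ truncations, perhaps of 150 and 220 bp. This is the key comparison. Two endpoints help because deeper cuts can lose other inputs. Avoid deleting only the motif, which could be just another local disruption.
3. Score stained embryos out of all transgenics, noting pattern and strength in each tissue.
4. Read the constructs together. If both kinds reduce staining, activating input is supported, though truncation removes neighbors too. If only truncation does, other removed sequence probably contributes. If neither does, look for redundant sites and retest in an active fragment lacking them. If only substitution does, the remainder can work without this input, and you should continue below.
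5. Invert about 50–80 bp around the motif, with and without a substitution. Repeat with different breakpoints to control for junctions. Restored mutant expression supports local disruption, provided the unmutated inversion works. Build these now if you cannot inject again.
6. Before dismissing an activator, especially if inversion fails to rescue, mutate neighboring sites alone and with your substitution. Increased or restored staining suggests a repressor.

Inversion rescue rests on qualitative evidence from a single site, and its mechanism is inferred. Similar truncations can also behave differently between systems, so test yours beside your own full-length control.

Finally, your claim about the distant gene requires editing the endogenous enhancer. Sequence that is dispensable next to a reporter promoter can still be crucial at long range.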